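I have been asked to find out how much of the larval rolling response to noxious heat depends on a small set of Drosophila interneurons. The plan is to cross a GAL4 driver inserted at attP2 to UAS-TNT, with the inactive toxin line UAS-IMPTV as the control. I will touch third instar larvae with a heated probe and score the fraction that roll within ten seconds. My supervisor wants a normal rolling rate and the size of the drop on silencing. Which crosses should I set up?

The proposed pair of crosses assumes that IMPTV larvae behave normally, and I know a case where they don't. Larvae expressing IMPTV under R58F10-GAL4 are less attracted to dilute synthetic pheromones than non-expressing larvae, though more attracted than TNT larvae. If my rolling assay has a similar shortfall, two crosses would understate both numbers I have been asked for, and nothing in the data would warn me.

So the main job is to add larvae that express neither toxin.

First, I will cross UAS-TNT to the empty attP2 line, matching its background to the other two crosses. I will keep driver-plus-IMPTV, since without it I could credit silencing with a loss that also occurs without synaptobrevin cleavage.

Second, I will test all three genotypes in the same sessions, at the same age and probe temperature.

Third, I will calculate the mean rolling fractions, B for the non-expressing larvae, I for IMPTV and T for TNT, and put a confidence interval on each difference. B is the normal rate, B − T is the total deficit, and B − I is the loss without cleavage. If backgrounds and expression levels are comparable, I − T estimates the further loss from synaptic block.

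Fourth, should the IMPTV larvae fall short, I will run the driver alone and UAS-IMPTV alone beside the rest. If a stock or its background is responsible, one of those should score low too, and backcrossing or replacing it would be worth a try. If the inactive protein is harming the neurons, I would expect the deficit only in larvae carrying both parts.

One more cross is cheap next to the hours of scoring. I will set up three, quote the normal rolling rate from the non-expressing larvae, and give the IMPTV-to-TNT gap as my conservative figure for silencing.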